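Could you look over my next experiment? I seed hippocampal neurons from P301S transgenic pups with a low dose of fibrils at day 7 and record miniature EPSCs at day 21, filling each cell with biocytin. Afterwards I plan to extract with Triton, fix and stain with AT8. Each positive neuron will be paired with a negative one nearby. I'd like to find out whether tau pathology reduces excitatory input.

Add unseeded P301S coverslips to your patching schedule and test whether your negative neighbours match them. Triton can strip away early pathology, making affected cells look like controls.

Before recording, try AT8 on seeded and unseeded coverslips fixed without detergent. If seeding clearly raises the signal, drop extraction and blindly score three groups: inclusion-bearing, early pathology (diffuse or punctate staining above unseeded levels) and apparently unaffected. Should AT8 be high regardless, score only inclusion status, using MC1, pFTAA or extraction. Findings vary between labs, so let your own pilot decide.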